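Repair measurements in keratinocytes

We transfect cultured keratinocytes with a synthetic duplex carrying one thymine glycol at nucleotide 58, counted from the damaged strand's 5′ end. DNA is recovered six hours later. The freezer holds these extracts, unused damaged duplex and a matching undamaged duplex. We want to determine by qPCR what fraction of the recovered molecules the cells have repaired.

1. Order a primer with its penultimate base, an A, opposite nucleotide 58 and its 3′ base opposite 57. Ending one base past the lesion (+1) should delay unrepaired DNA by roughly five to six cycles. A primer stopping short leaves more background, because polymerase sometimes copies through thymine glycol.
2. Use non-proofreading Taq. Proofreading enzymes leave only about one cycle of separation.
3. Screen endings from −1 through +2 on both pure duplexes, since support for +1 comes from one sequence context. Keep the widest gap with efficient undamaged amplification.
4. Run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C, to widen the gap.
5. Titrate between 1 attomole and 1 femtomole. Less risks false positives, and more amplifies during touchdown.
6. Confirm that the complementary strand cannot amplify, because it would mimic repair.
7. Correct for recovery by subtracting the Ct of a lesion-free amplicon on the same molecule. Subtract the undamaged control's ΔCt, then calculate f = 2^(−ΔΔCt).
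8. Report (f − b)/(1 − b), where b is f for unused damaged duplex, to remove residual background.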